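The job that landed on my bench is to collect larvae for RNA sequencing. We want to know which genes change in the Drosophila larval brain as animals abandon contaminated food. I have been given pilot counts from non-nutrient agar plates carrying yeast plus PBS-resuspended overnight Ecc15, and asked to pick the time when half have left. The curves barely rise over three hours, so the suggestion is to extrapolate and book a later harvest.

I can't extrapolate a halfway time from a response that may never have started. Larvae normally leave this mixture quickly on nutrient agar and stay on plain agar. The likely reason is that stationary-phase Ecc15 has to become metabolically active again, which yeast alone doesn't achieve. That is inferred from substrate and heat-killing effects, with no cue identified. Still, a later harvest from these plates could give me brains from larvae that were never escaping anything.

So I need a new time course on LB agar. A liter takes 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar. I'll adjust the overnight culture to OD600 200 in PBS and combine 100 µL with 0.5 g of baker's yeast. Multiplying OD by suspension volume and dividing by about 500 µL of yeast gives a nominal density of 40. I'll try 5, 10, 20 and 40, expecting the upper two to be quicker, and keep whichever repeats well.

Each 100 µL patch gets 30 minutes on its plate at room temperature before any animals arrive. I don't know whether less would do, so I'll hold that constant. Then 40 or more rinsed second instars go on, in darkness, and I'll count the fraction off the food every 15 minutes for at least 2.5 hours. I want triplicates from three independent experiments.

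The same paste goes on agarose in parallel to test my diagnosis. I also need clean yeast, heat-killed Ecc15 and harmless E. coli on LB, with bacterial densities matched, and larvae should stay on all three. Plating for colonies would only tell me the cells survived.

If most larvae leave live Ecc15 on LB and the controls hold, I'll read the halfway time from that curve. Comparison brains will come from the LB controls at the same time. The sequencing booking can wait until then.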